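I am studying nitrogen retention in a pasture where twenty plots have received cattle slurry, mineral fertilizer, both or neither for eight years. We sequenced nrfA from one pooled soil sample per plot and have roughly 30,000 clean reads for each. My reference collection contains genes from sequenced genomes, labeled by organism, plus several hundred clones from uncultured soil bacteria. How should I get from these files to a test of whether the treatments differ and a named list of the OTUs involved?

Your marker is nrfA, which has at least eighteen clades that cut across taxonomy, yet your references are labeled only by organism. One clade can span several phyla, and one taxon can appear in several clades. A naive Bayesian classifier trained on those labels scatters its votes among unrelated taxa, often stopping at Bacteria. Relabeling is therefore your first priority.

1. Build a protein tree from your references and members of the published clades.
2. Give each gene copy its own clade from that tree, since copies within a genome may differ. Record uncertain placements as unassigned.
3. Keep the soil clones that fall inside clades, because they may be your closest matches. Fill their missing ranks with placeholders.
4. Write each lineage as `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. This lets support build for a clade despite an uncertain phylum, and it keeps a taxon's different clades apart in summaries.
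5. Form OTUs with OptiClust, beginning at 97% similarity. Abundance-based greedy methods can absorb distinct sequences into large OTUs, blurring both names and treatment differences. Tightening their threshold can multiply the OTUs without solving this.
6. Classify the representatives with mothur's classify.seqs. Begin with the permissive cutoff of 50, which refers to bootstrap support and not to sequence identity.
7. Rarefy about ten times and run PERMANOVA each time to see whether the conclusions hold. Use the whole table, as differences may lie outside the most abundant OTUs.
8. Test OTUs for differential abundance, and list each responder by clade and deepest supported taxon.

Evidence for these gains is limited, and more names need not mean correct names. Classify against the same references with and without prefixes, and compare the fraction assigned at each rank. Hold out some references to measure errors and settle the cutoff. Finally, check the tree placement of any OTU on which your conclusions rest.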